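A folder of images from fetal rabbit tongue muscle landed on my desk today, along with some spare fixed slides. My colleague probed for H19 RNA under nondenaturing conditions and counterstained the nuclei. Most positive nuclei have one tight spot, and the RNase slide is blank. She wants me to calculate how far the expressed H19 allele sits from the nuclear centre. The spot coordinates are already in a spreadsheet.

Each coordinate comes from a place where H19 RNA was concentrated at fixation. That could be the transcription site, but this RNA can also form a lone spot away from both loci. The blank slide only confirms that the signal is RNA. Evidence for displacement is limited, and I cannot assume either outcome in rabbit tongue.

So I need the DNA in the same nuclei. On the spare slides I will develop the RNA with tyramide, repermeabilize, denature and hybridize an H19 locus probe in another colour. Wherever both alleles show, I will take the 3D distance from spot centre to nearest allele centre, counting about 1 µm as adjacent if our resolution supports that.

If the spots reliably adjoin an allele, I will measure from that allele's DNA. If many do not, I will try nascent IGF2 RNA, validated the same way. Provided imprinting is independently established here, it tags the paternal region, leaving the other signal as presumably maternal.

I know of no inward or outward bias to correct for. For now, the spreadsheet gets labelled "RNA focus positions; allele position undetermined."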